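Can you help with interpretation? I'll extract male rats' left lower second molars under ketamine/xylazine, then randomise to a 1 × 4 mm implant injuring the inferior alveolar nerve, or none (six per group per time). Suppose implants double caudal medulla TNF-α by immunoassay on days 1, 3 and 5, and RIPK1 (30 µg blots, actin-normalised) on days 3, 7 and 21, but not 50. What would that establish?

We can begin with what differs between the groups. Extraction and anaesthesia could both affect medullary inflammation, but both arms receive them and are compared at matched times, so they cannot by themselves explain a doubling.

The implant adds bone trauma and a foreign body as well as nerve damage. Nerve injury is the likeliest driver, since these afferents project to the caudal medulla, but we would need a short implant sparing the nerve to separate the contributions.

Could normalisation mislead us? Actin would have to halve relative to total protein to fake doubled RIPK1. That is unlikely in this tissue and would be visible with equal 30 µg loads.

So we would establish that placing the nerve-injuring implant raises caudal medulla TNF-α on days 1, 3 and 5 and RIPK1 protein on days 3, 7 and 21, beyond extraction alone, with no detectable RIPK1 difference by day 50. That fits early inflammation and a prolonged but resolving RIPK1 response. We have measured abundance, so claims that TNF-α drives RIPK1, that the kinase is active, or that either causes necroptosis or pain would need blockade, activation markers and behavioural testing.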